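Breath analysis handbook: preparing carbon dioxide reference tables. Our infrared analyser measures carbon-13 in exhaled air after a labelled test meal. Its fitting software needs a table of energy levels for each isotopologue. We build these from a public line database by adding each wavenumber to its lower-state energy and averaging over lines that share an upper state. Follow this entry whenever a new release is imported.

1. Before averaging, match records to the database's parent list by exact lower state, wavenumber (within 0.005 cm⁻¹) and identically scaled intensity (within twofold). Ignore upper labels, because otherwise correct lines can carry wrong P/Q/R letters.
2. Count label disagreements, since evidence from another molecule cannot establish our rate. If they are negligible, average as usual.
3. Otherwise, choose the allowed trusted level that reproduces E″ + ν, and correct branch and parity, saving the originals.
4. Group only afterwards, because a wrong upper J mixes different levels into one average.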